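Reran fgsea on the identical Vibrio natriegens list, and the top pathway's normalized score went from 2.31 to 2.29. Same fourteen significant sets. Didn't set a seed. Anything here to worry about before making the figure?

No, there is nothing to worry about. fgsea normalizes each enrichment score against randomly sampled gene sets, so the normalized score and p-value move slightly between unseeded runs. A shift from 2.31 to 2.29 with the same fourteen significant sets is ordinary sampling noise.

Put set.seed(42), or any fixed number, immediately before the fgsea call, run it once more and save the result with saveRDS. Make the figure and any supplementary table from that saved object so the numbers agree, and note the seed and package version for your methods. In the text, calling the score about 2.3 is all the precision you need.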